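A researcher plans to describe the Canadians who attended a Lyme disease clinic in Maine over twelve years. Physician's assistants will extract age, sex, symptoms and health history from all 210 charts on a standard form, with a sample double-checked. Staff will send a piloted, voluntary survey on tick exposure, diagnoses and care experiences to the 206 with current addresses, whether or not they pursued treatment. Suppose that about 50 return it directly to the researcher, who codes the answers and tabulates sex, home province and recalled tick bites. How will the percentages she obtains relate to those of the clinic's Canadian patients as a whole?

Picture a former patient opening the survey, perhaps years after visiting Maine. Almost everyone is sent one, treated or not, and replies bypass the clinic, so there is little filtering beforehand. Whether this person answers probably depends on energy, spare time and strength of feeling about their care. That could substantially skew care ratings, but it shifts your three variables only insofar as they are linked to replying.

With a quarter responding, there is room for such self-selection, so it is worth sizing. As a rough illustration, if 60% of patients are women and they reply 1.3 times as often as men, respondents will be 66% women. Chance alone, with 50 of 210, gives a margin of about 12 percentage points. Moving a 40% characteristic well beyond that, to 57%, requires its holders to reply twice as often. That seems unlikely for sex or province, or for bite recall among people who all had reason to seek Lyme care, although remembering a bite might encourage replying somewhat.

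The patient is also answering from today's memory. Bites often go unnoticed and recollections change, but you are tabulating recalled bites, so this matters mainly if they are presented as actual exposure.

I would expect the percentages to resemble the whole group's roughly, within about 10 to 15 points, perhaps with slightly more women and with small provinces poorly estimated. You can check sex and province directly against the charts and addresses. The bite figure is the least verifiable, so label it as respondents' recall, and don't assume the agreement extends to care experiences.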